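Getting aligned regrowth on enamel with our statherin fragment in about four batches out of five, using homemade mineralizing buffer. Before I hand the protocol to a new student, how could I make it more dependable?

I would standardize the buffer first. Four in five suggests a sound protocol, and because mineralizing solutions are supersaturated, small differences in pH or mixing are the likeliest reason for the odd failure.

Keep calcium and phosphate as separate stocks, filtered at 0.22 µm, and combine them just before use. Add phosphate slowly to the stirred, nearly fully diluted calcium and buffer. Set the pH to within 0.05 units at the incubation temperature, since HEPES and especially Tris shift on warming. Use a purchased calcium chloride solution, because the solid takes up water, and measure any fluoride from a stock. Fix the volume per specimen, use new sealed tubes, change the solution daily, and discard anything cloudy.

The peptide is the next suspect. Make single-use aliquots from one lot in low-binding tubes, store them at minus 80 °C, and base the concentration on net peptide content. Fix the adsorption time and rinse, and test each new lot alongside the old one.

Then comes the enamel, since aligned growth depends on the crystals you expose. Use the same tooth region, grinding depth and polish, sonicate off the debris, time the etch exactly, and keep the slabs wet afterward.

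To tell these apart, include a reference slab from a tooth that has worked before and a no-peptide control in every batch, and log starting and final pH. Haze or unusual pH drift points to the buffer. So do disordered deposits on both peptide and control slabs, probably because spontaneous precipitation is swamping guided growth. If that recurs, lower calcium, phosphate or pH until an enamel-free tube stays clear for a day at 37 °C, or try artificial saliva for about six days. Failure of all peptide slabs, including the reference, in a normal bath suggests the peptide, while failures that follow particular teeth implicate the enamel. If it remains unclear, cross old and new stocks with old and new peptide on slabs from one tooth.

For the handover, write a one-page checklist with SEM images of a pass and a fail. Have the student watch you once and note everything you do that isn't written down, then run two batches beside you using the same stocks.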